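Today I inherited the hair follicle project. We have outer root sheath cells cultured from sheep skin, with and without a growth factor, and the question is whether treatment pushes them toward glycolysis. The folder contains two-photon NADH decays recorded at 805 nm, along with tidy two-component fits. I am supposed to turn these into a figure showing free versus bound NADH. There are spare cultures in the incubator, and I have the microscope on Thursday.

Root sheath cells are full of keratin, so I can't simply call the slow amplitude bound NADH. Keratin glows in the same channel, decays in about 1.5 ns, and would sit unnoticed inside those tidy fits. It overlaps mitochondria too much for a mask, and I can't count on a third exponential either.

My biggest problem is 805 nm, since keratin's share grows quickly from around 780 nm. On Thursday I'll reimage at 720–750 nm with detection at 450–470 nm. The guidance rests mostly on solutions and keratinocyte monolayers, so first I'll step through 725–810 nm with NADH, keratin, a mixture, our cells, and fibroblasts. If our cells drift toward 1.5 ns and the fibroblasts don't, I'll stay below that drift.

The figure will show distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁/a₂ marked as apparent because some keratin signal may remain. The growth factor could change keratin abundance, so I need an immunoblot. If practical, I'll add keratin 14 silencing with a non-targeting control, though that may disturb metabolism and can't calibrate a subtraction.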